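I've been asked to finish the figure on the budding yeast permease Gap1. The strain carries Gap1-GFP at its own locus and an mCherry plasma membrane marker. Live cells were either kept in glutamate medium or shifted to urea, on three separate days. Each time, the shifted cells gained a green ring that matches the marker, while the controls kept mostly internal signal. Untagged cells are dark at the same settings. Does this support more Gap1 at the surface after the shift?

A new ring would worry me if the protein were fused to mTagBFP2. That tag can put internal yeast proteins at the plasma membrane in some experiments and not others, and I would then need to repeat the work with another fluorophore. Here the ring comes from GFP, and the marker is mCherry, so that concern doesn't apply. I have no reason to rebuild the strain on that account.

The ordinary analysis will do. The untagged cells take care of autofluorescence, the marker places the ring at the plasma membrane, and the response has already recurred on independent days. I'll hide the condition labels, apply one definition of a ring to every image, and calculate the fraction of positive cells for each condition on each day. Then I'll plot the three pairs of values beside representative images with identical display settings.

Provided the counts bear out what I see, the legend will say that Gap1-GFP accumulates at the plasma membrane after the shift to urea.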